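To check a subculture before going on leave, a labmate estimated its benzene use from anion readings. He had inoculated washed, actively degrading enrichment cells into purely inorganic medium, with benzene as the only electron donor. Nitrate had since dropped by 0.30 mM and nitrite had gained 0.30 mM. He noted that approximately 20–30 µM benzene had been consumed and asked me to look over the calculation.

His estimate is reasonable. Early nitrite becomes deceptive when a heavily diluted community can grow on additives such as vitamins before attacking benzene. His medium supplies no such donors, and washing removed dissolved carryover. The matching nitrate loss and nitrite gain also show that little nitrite was reduced further. The standard calculation therefore applies: 300 µM divided by 15 gives 20 µM benzene for complete oxidation, and dividing by about 10 to allow for biomass gives 30 µM. He can keep the entry as written.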